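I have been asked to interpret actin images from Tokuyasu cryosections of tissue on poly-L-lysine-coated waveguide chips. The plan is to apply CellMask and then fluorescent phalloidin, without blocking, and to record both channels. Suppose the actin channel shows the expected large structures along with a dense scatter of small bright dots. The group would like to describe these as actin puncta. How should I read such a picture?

I should restain a neighboring section without CellMask before calling any dot actin. In this preparation, the two stains together can leave dense bright spots on the chip surface that phalloidin alone does not give. Nobody knows why, and exchanging Atto647N phalloidin for Atto565 does not help. I will also image a CellMask-only section with identical settings and inspect the bare chip, since dots out there cannot be tissue structures. I can keep the co-stained pictures for recognizing large features, but I will base any claim about puncta on sections without the membrane dye.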